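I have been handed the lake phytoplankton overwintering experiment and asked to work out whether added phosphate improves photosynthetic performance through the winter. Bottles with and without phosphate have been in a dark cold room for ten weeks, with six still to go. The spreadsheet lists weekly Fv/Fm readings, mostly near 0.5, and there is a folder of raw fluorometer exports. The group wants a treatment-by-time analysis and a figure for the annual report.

Dark-adapted Fv/Fm can stay at a healthy-looking level after electron transport has become undetectable, since it reflects only the potential efficiency of the photosystem II that still fluoresces. If I model the whole spreadsheet, I could end up ranking the performance of bottles that have no measurable activity.

So I first need to know which dates qualify. I will search the exports for rapid light curves and run them at every remaining sampling. That means ten minutes of dark adaptation, then 20-second steps up to saturating irradiance. At each irradiance E, steady and peak fluorescence give Y = (Fm′ − F)/Fm′, and relative transport is rETR = 0.5 × Y × E. For responsive samples, I will fit rETR = E/(aE² + bE + c) and take rETRmax = 1/(b + 2√(ac)). Flat responses go down as undetectable once a filtered blank and active algae have cleared the instrument.

Only dates with measurable transport enter the phosphate comparison. For dates without curves, I can say only that variable fluorescence remained. I cannot call any bottle dead without testing recovery.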